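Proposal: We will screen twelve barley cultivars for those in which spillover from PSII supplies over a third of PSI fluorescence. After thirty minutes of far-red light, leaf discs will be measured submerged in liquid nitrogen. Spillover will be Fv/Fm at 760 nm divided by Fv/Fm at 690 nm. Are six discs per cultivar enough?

Review: Warming during induction is no concern with submerged discs. However, one channel is credited to one emitter, and anything else shining there adds a bias that survives averaging. Pharmacologists meet this when flavonols, probably by fluorescing inside host cells, pass for surviving fluorescent parasites. Here the extra light comes directly from PSII and mimics spillover. A 15% share turns 0.27 into 0.38, carrying a cultivar over your threshold.

PSII emission has a long tail that outlasts the PSI band, so contamination is lowest near 750 nm and climbs beyond it. First measure Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm, and detect PSI at the minimum. Fit that curve, using the Fm spectrum and a smoothly declining PSII tail, to estimate the remaining share, γ. Then choose your replication from the scatter in corrected spillover, (ratio − γ)/(1 − γ).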